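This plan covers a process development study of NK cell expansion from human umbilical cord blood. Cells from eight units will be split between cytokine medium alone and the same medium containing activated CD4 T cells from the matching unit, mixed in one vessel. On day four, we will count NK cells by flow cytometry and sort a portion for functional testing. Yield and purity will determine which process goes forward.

All NK cells will be labelled with CFSE before mixing, including those in the cytokine arm, and this label will define the population counted. Contact with activated T cells can leave NK cells carrying CD3 and staining dimly for CD4. A CD3−CD56+ definition could miss a substantial minority in the mixed arm alone, probably including helped cells, and lead us to choose the poorer process.

**Preparation.** T-only cultures will run in parallel. Samples will be stained for viability, CD56, CD16, NKp46, CD3 and CD4, and dispersed with EDTA and pipetting. We will avoid magnetic CD3 depletion and CD5 exclusion, which may cause similar losses.

**Gating.** Within a tight live singlet gate, we will select dye-positive cells, allowing for division, and confirm NK markers. If the dye becomes too faint, we will select CD56+ cells expressing either NKp46 or CD16. CD3 and CD4 will be examined last. Negative and dim events will stay, while events as bright as T cells in that vessel will be excluded. Events bright for both lineages will be treated as likely conjugates. NK-only and fluorescence-minus-one controls will not set this boundary, because they would exclude real NK cells.

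**Yield.** Both arms will be compared using this inclusive count. For each unit, we will also report the fraction that conventional gating would lose, calculated as 1 − (strict count/inclusive count).

**Purity.** Our provisional targets are at least 95–98% of live sorted cells bearing the label or NK markers, and under about 0.5% T cells or conjugates. Dim CD3 or CD4 alone will not fail a sample.

**Verification.** Supporting evidence is sparse, CD4 transfer is inferred, and neither the cord blood application nor the dye-free gate can be assumed valid. Where populations overlap, we will sort CD3-dim NK cells, check microscopically that they are single, and compare CD5, CD4 and CD40LG transcripts with sorted T cells, expecting little T cell RNA. If NK cells show no shift, conventional gating will suffice.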